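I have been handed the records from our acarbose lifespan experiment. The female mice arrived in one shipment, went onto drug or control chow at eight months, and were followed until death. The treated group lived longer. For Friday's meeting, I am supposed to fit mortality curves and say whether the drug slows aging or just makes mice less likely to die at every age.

One shipment cannot settle that. In a Gompertz fit, h(t) = a·exp(bt), a higher baseline can offset a flatter slope, so extra early deaths on drug can pass for slower aging. Another cohort could reproduce the benefit yet divide it quite differently, however small my P value.

I'll lead with survival curves and the Cox hazard ratio, then give a and ln(2)/b together, with intervals, as descriptions of these mice. I'll also request an independent cohort to fit separately. The drug gets a label only if the effect returns with similar direction and size.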